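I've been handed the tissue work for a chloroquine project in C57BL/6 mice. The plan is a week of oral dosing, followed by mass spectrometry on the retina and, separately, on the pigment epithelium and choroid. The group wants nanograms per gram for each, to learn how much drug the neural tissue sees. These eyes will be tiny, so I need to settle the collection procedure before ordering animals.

Chloroquine binds melanin, so dark specks left by ordinary dissection would inflate my retinal numbers. In pigmented rats, 90 minutes in 10% neutral buffered formalin gives almost pigment-free retina. I'll start there for mice.

Fixing can also lower concentrations, by half for some drugs in albino rats. I'll therefore dose three mice, fix one eye apiece and dissect its partner fresh, comparing whole posterior weights and drug amounts and assaying the formalin. If they agree, I'll report fixed retinal values as approximate. If they differ, I'll state that bias alongside them.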